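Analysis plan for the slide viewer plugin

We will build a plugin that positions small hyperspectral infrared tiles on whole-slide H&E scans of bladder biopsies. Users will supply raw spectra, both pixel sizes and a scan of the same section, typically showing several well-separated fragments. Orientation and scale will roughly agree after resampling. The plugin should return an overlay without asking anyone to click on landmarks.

The objective will be restricted mutual information (RMI). Ordinary mutual information (MI) can reward tissue placed over glass, and for small tiles its maximum tends to fall in broad background regions, even when these form a separate class.

After resampling the scan to the tile's pixel size, the plugin will assign label 0 to glass-colored pixels and to pixels with low integrated absorbance before scattering correction. Tissue will be clustered by k-means++, with defaults of eight spectral and ten stain clusters.

Each candidate will receive RMI = MI + m·log(1−α) + b·log(1 + αm/b). MI will cover all labels, m will be the fraction of pixels labeled 0 in exactly one image, and b the fraction labeled 0 in both. Natural logarithms will be used throughout, with the last term zero at b = 0. Pairings between tissue clusters will carry no penalty.

The search will span ±30° and scales of 0.8–1.2, starting at spacings given by the tile's self-registration peak widths and halving them around high scorers.

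As the penalty's separate benefit remains unproven, users with known positions can compare against α = 0. The plugin will ship with α = 0.25.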